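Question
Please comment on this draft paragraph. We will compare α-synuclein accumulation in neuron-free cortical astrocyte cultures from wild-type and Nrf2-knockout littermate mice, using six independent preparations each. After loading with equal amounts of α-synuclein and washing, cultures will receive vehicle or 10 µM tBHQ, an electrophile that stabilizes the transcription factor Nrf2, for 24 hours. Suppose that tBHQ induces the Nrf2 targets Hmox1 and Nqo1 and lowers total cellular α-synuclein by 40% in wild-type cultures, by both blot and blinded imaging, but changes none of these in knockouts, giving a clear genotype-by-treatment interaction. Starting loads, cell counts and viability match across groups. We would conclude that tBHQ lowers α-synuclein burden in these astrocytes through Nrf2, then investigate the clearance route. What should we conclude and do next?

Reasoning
The conclusion depends on the knockout failing to respond because it lacks Nrf2, so I should ask whether those cells could be unresponsive for some duller reason. Nrf2-null astrocytes might be so vulnerable to an electrophile that tBHQ poisons them and stalls clearance. Yet viability and cell counts match, and their α-synuclein doesn't rise with treatment. Hidden toxicity would have to cancel an Nrf2-independent benefit almost exactly, which seems strained.

Could the knockouts have taken up less protein, leaving little to remove? Starting loads match, so that fails. Could the wild-type decrease be a detection artifact, with tBHQ or its quinone modifying an epitope or altering aggregation? Direct chemistry should occur in both genotypes, and the decrease appears by both blot and blinded imaging. Neurons can't be supplying the effect because there are none, and six independent preparations from littermates make one odd culture or background difference unlikely.

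The strongest alternative I can build is that tBHQ acts on another target, as electrophiles readily do, while lifelong Nrf2 loss leaves the clearance machinery unable to respond. Nrf2 would then be permissive. That is possible, but Hmox1 and Nqo1 show that the drug really activates Nrf2 at this dose, and their induction disappears along with the α-synuclein effect. The alternative needs an additional target for which nothing here gives evidence, and it would still leave the effect dependent on Nrf2. The straightforward account is clearly stronger.

Does the wording overreach? Lower cellular protein could reflect lysosomal degradation, proteasomal degradation or release into the medium. But the draft claims only a lower burden in these astrocytes and leaves the route open. It also rests on the interaction itself, which is the right statistical test.

Given those results, I'd be confident in the paragraph as it stands. We should conclude that tBHQ lowers α-synuclein burden in these cultures through Nrf2, and go on to the clearance work, beginning with a chase that follows the loaded protein in cells and medium.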